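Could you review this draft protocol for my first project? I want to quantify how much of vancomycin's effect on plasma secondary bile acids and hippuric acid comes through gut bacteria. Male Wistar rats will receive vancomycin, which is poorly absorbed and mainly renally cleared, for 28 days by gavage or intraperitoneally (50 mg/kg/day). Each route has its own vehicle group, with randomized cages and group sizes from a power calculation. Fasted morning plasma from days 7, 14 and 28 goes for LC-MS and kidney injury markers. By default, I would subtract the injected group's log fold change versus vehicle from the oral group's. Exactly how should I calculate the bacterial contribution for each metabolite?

Let's write down what each contrast contains. Separate vehicle groups account for gavage and injection stress, and fasted morning sampling limits feeding and circadian variation. Oral drug versus its vehicle then gives us the effect of heavy gut exposure with very little systemic exposure. Injected drug versus its vehicle gives us the effect of substantial systemic exposure, plus that of whatever reaches the gut.

Subtracting one from the other isolates the bacterial part only if both routes share the same direct effect on the host. Here they don't, because poor absorption means the oral rats barely experience the exposure we would be correcting for. Take hippurate, which is cleared by renal tubular secretion. If injected vancomycin impairs the kidney, plasma hippurate may rise, and subtracting that rise would exaggerate the oral decrease. Kidney markers can flag this, but normal values would not make the exposures equal. Conversely, mainly renal clearance does not exclude some drug reaching the intestine over 28 days, in which case we would subtract a real bacterial effect.

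Could the oral effect itself bypass bacteria? A direct action on the intestinal lining is possible, but it is a much weaker explanation for a drug that suppresses the Gram-positive organisms making secondary bile acids and contributing hippurate precursors.

So we should drop the subtraction, which risks bias in either direction. For each metabolite and day, we calculate the mean log concentration in the oral vancomycin group minus that in the oral vehicle group. We fit this as a mixed model with treatment, day and their interaction, with random effects for cage and rat, and exponentiate to get a fold change and confidence interval. We report that as the oral effect, very probably mostly bacterial, and present the injected contrast separately beside the kidney markers. This design cannot give an exact percentage mediated by bacteria.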